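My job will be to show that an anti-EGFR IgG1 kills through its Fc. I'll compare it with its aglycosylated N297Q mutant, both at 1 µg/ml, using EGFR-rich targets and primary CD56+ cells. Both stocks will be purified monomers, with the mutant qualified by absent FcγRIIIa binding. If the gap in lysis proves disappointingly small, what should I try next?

Aggregates are everyone's first suspect, but these stocks will be monomeric.

What I haven't established is that a small edit equals removal. Crippled things often work a little, and a little goes far when supply is lavish. A fluorescent reporter with one crucial splice base changed can still light up cells, probably helped by strong flanks and plentiful plasmid.

With densely coated targets and sensitive effectors, my mutant might be catching up with a parent that saturated long before. I'd wrongly dismiss the Fc.

Deglycosylated trastuzumab, silent by binding and NK92 assays, manages about 40% of its parent's lysis with primary cells at this dose, on a curve shifted roughly 200-fold. My mutant needs its own measurement. I'd titrate both from 0.0001 to 1,000 ng/ml in each donor, subtract only antibody-free lysis, and compare doses at equal killing. Then I'd block CD16, which should remove the mutant's killing if its Fc is responsible.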